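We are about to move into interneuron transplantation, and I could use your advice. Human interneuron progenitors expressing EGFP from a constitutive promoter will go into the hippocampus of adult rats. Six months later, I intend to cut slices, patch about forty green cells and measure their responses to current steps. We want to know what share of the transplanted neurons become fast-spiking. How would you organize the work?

Begin by establishing how much of the graft your green cells cover. When human cortical progenitors are grafted into mouse cortex, some of the resulting neurons show little or no EGFP, even with an AAVS1 knock-in, and fluorescence-guided patching misses them. That comes from inspecting sections, with no tally. For your interneurons in rats, assume neither full labeling nor reporter loss.

1. Fix some six-month grafts and cut 18 µm sections.
2. Block with 10% goat serum, 0.5% BSA and 0.3% Triton.
3. Incubate overnight at 4 °C with STEM121, for human cytoplasm, and anti-MAP2, for neurons. Add non-green secondaries for 1 hour at room temperature.
4. Select double-positive cells with green hidden, so that brightness cannot steer you. Only then score their native EGFP.

Should nearly all be bright, patch as planned. Otherwise, fill your forty cells with Alexa Fluor 594 and confirm them afterward with STEM121. That verifies their origin without correcting the sampling, so report the fast-spiking share among EGFP-positive neurons, together with the fraction your search would miss.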